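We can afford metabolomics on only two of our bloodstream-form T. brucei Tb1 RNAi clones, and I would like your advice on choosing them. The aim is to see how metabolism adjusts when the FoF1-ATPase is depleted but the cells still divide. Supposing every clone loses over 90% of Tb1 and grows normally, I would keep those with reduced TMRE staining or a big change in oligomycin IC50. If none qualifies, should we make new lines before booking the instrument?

That filter would reject the very clones you want. Such knockdowns retain normal TMRE staining, and their oligomycin IC50 merely halves or so. Titrate the ADP/ATP carrier blocker carboxyatractyloside instead, and shortlist clones whose uninduced IC50 is about ten or more times their induced IC50. Expect carrier protein to drop by around half too. That drop might itself sensitize the cells or alter metabolites, so measure it, and check ATPase abundance directly on blue native immunoblots. Keep your existing lines, and submit two sensitized clones with visibly fewer FoF1 complexes.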